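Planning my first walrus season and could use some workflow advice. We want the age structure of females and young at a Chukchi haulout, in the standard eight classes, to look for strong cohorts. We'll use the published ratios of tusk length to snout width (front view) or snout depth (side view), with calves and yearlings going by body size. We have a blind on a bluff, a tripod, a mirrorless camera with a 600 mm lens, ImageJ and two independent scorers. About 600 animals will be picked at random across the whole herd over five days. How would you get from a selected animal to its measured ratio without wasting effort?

A photograph registers projected lengths at one instant, while the age classes refer to anatomical proportions. Distance cancels because tusk and snout are at essentially the same range, so no scale or rangefinder is needed. Orientation does not cancel. A tusk tilted 30 degrees out of the image plane appears 13% shorter, enough to move some animals into a neighbouring class and blur a strong cohort.

The unproven step is therefore that a selected walrus will present a measurable head when the shutter fires. Resting animals lie with their tusks hidden and may pass through a square front or side view only briefly. Waiting for one perfect still risks missing that moment, and substituting a cooperative neighbour favours active animals, which may differ in age. At 120 animals a day, an eight-hour session allows only four minutes each.

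Video captures the whole head movement and lets the best instant be chosen afterwards. Its main cost is resolution, but at an illustrative 100 m, a 600 mm lens on a full-frame sensor covers 6 m, or about 1.6 mm per pixel in 4K. A 30 cm snout spans nearly 200 pixels and a 3 cm tusk about 20, so at such ranges pose matters more than pixel count. The tripod and a fast shutter limit blur. The bluff adds a downward viewing angle, which makes catching a raised head more valuable. Calves and yearlings need no such view because they are classed by size.

The workflow should be to locate each selected animal, speak its number onto a 4K recording, and film until it turns through a front or side view, noting the time to avoid searching later. Animals that stay asleep should be revisited and, if never measurable, logged as unclassified without replacement. One person then extracts the best-aligned frame per animal. Both scorers independently measure tusk length and the appropriate snout dimension in ImageJ pixels, and their mean ratio assigns the class.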